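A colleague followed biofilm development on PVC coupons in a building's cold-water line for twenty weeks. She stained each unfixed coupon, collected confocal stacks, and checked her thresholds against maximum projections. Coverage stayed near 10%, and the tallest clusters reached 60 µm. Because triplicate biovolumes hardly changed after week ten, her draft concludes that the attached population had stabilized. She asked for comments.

The conclusion is premature. Clusters this small can still stain as hollow shells, allowing severalfold cell growth to escape a voxel count. Projections would hide this, and triplicates would repeat it.

She should reslice her largest clusters in XZ and YZ at every date. She should then repeat the series with divided coupons, imaging one part and sonicating, scraping and rinsing the other for cell counts or intracellular ATP per area. If those increase while clusters appear hollow, they should define the trend, with biovolume reported as a minimum.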